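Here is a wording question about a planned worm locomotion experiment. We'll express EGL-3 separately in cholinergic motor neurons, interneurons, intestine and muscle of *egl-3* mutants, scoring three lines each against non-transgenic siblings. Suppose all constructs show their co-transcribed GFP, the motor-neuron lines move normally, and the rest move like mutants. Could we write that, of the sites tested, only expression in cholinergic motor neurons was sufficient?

Yes. Trouble arises when rescue is taken to reveal the normal source, particularly where transgenes aimed at distant tissues also work, as they do for EGL-3 in one dauer assay. That pattern varies between labs and needs checking for each phenotype, but your design already does so. In your scenario, the other tissues express the construct and still fail. Full rescue from one cell group is an ordinary result, and your sentence makes no claim that those neurons are necessary. If the data come out that way, use it as written.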